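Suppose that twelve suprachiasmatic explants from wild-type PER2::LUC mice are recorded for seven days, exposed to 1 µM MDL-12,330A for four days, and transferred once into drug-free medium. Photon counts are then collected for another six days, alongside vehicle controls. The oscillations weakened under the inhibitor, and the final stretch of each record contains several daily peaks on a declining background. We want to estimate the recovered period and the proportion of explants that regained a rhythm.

The detector sums light from many cells, so write the signal as L(t) = B(t) + R(t) + e(t), where B is slow drift, R is the collective rhythm, and e is noise. Recovery means that R again produces recurring peaks.

In Bmal1-null tissue, R depends on coupling among cells that lack their own clocks. After prolonged MDL-12,330A or H-89, it usually remains absent until a second washout, so scoring after the first would undercount recovery. These explants, however, are wild type. Such tissue restarts after one change, as the daily peaks here indicate, and the existing record is sufficient.

A centered 24-hour moving average cancels a daily oscillation and therefore estimates B. Subtract it, smooth lightly, and locate the peaks, ignoring any immediate transfer transient. For n peaks at times t₁ through tₙ, the successive intervals sum to tₙ − t₁, giving a mean period of (tₙ − t₁)/(n − 1).

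Compare this with each explant's baseline and the vehicle controls, expecting about 24 hours. The recovered proportion is the number with repeated peaks divided by twelve.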